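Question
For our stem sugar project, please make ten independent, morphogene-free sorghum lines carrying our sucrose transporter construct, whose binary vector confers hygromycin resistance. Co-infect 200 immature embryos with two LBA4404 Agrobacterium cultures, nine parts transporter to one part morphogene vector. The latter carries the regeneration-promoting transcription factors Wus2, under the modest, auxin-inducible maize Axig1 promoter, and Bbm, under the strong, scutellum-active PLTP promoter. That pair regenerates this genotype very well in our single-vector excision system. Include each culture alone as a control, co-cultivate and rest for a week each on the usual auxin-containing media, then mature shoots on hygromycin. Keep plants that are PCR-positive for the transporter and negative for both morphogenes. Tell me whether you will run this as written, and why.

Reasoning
Let's start with the cell we need to recover. It receives the transporter, receives no integrated morphogenes, and still makes an embryo. The nine-to-one mixture should provide plenty of cells meeting the first two conditions, and hygromycin should remove most that lack the transporter. A week of rest before selection also gives helper cells time to act, so their being killed too early isn't my main concern.

What makes our cell form an embryo, though? It needs a signal from a neighbour, or enough transient morphogene expression of its own. As a matter of known biology, WUSCHEL proteins can move between cells, whereas I know of no comparable basis for relying on Bbm to travel. This vector puts the strong promoter on Bbm and the modest one on the factor that has to spread. The auxin in the media should turn Axig1 on, but that doesn't mean it will make enough Wus2 to supply surrounding cells.

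Doesn't the excision system reassure us? There, the regenerating cell makes both factors itself before losing the genes. We would see the same excellent regeneration if neither protein ever reached a neighbour. In the mixture, we could likewise get plenty of resistant shoots, well above either single-culture control, simply because some cells took up both T-DNAs. The final PCR would expose those plants, but only after we had spent the embryos and months of culture. Transient expression might deliver a few clean lines, though I wouldn't count on ten.

So I won't run it as written. I would use a helper with Wus2 under the strong PLTP promoter and omit Bbm, keeping your ratio, controls and selection. Strong Wus2 expression also tends to hinder normal regeneration of the cells carrying it, which works in our favour. Since the original helper might suffice, I would compare both on a small batch first, scoring independent transporter-positive, morphogene-free shoots per embryo. I'm moderately confident the stronger Wus2 helper will win, and the 200 embryos should go to whichever does.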